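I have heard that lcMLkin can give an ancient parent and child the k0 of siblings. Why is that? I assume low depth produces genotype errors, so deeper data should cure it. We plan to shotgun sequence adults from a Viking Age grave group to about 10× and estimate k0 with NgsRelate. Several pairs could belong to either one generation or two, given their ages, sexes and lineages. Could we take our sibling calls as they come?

The misplacement does occur, as an exception, with lcMLkin on data averaging about 1×, even when both people have 500,000 SNPs or more. Your explanation is plausible, but I would treat it as a hypothesis. Errors could imitate unshared DNA, though something specific to one sample, such as a little contamination, might also do it. I therefore cannot promise that deeper sequencing or different software removes the problem, nor would I assume that you will meet it.

Check every call that determines a generation. Impute each genome separately with GLIMPSE, provided it covers at least 500,000 of the 1240k sites, and run ancIBD. Plot the number and total length of segments above 12 cM. Parent and child share almost everything in about one segment per chromosome, and siblings about three quarters in more.

For questionable pairs, compare mismatch in 1 Mb windows with firm examples of both relationships at similar depth, looking for the flatter parent-child trace. Those examples will also help you judge how cleanly your own data separate.

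Accept the NgsRelate calls that match these patterns and the wider family, and publish any still in dispute as first-degree only.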